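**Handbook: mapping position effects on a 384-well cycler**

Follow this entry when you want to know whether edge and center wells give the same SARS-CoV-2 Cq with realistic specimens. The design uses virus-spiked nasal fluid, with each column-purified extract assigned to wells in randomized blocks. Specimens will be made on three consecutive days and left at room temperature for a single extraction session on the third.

1. **Fill tubes beforehand with 1 mL of 0.4 mg/mL proteinase K in water.** The dilute enzyme retains activity for over two weeks at room temperature, so daily preparation is unnecessary. Leaving it until extraction day would mean opening specimens before heating.

2. **Add the specimen, cap the tube and note the time.** Viral RNA in spiked nasal fluid keeps for three days in this liquid at room temperature, so book extraction within 72 hours of the first specimen.

3. **Heat the capped tubes under appropriate containment, for 30 minutes at 37°C and then 30 minutes at 75°C.** Cultured SARS-CoV-2 has no detectable infectivity after this schedule.

4. **Maintain infectious handling until inactivation is confirmed locally.** The schedule is unvalidated when nasal fluid is present.

5. **Purify 140 μL and elute in 40 μL.** Concentrated RNA gives greater sensitivity than crude liquid.

6. **Compare positions within each extract.** This keeps specimen differences out of the position estimate. Load equal volumes of every eluate into its assigned edge and center wells.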